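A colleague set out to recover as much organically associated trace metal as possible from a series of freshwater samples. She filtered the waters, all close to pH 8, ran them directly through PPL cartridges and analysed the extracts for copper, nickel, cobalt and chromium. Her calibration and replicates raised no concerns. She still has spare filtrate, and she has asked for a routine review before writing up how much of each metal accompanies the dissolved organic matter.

Written up now, these results would understate the extractable pool of all four metals and could wrongly suggest that almost no chromium accompanies organic matter. Most ligands carry a charge at pH 8 and are poorly held by PPL. Replicates cannot reveal this, because each suffers the same loss.

She should extract the spare filtrate at pH 2. Although acid releases some bound metal, it raises carbon retention about fourfold. The two effects combine as follows:

Metal yield ratio = carbon yield ratio × fold change in extract metal/carbon.

Copper loses about half its metal per carbon and still doubles in yield. She can also expect roughly twice the nickel, four times the cobalt and tens of times the chromium.

After reserving portions for dissolved organic carbon and total metals, she should add trace-metal-grade HCl and confirm pH 2 by measurement. Each cartridge needs conditioning with methanol and then 0.01 M HCl, followed by slow loading at no more than about 1 mmol carbon per gram. She should wash with two cartridge volumes of 0.01 M HCl, dry under nitrogen, and elute with at least 5 mL methanol per gram, finding the volume by weight. For ICP-MS, an aliquot is evaporated to dryness, redissolved in 1 M nitric acid containing rhodium as internal standard, and sonicated for 10–15 minutes.

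The expected gains rest on limited evidence, so she should run one water in replicate at both pH values and compare yields and metal/carbon ratios after subtracting blanks. Chromium blanks can be substantial. Recovery is the metal extracted over the total dissolved metal loaded. Any totals measured with chelating resin require prior UV digestion to avoid missing most of the cobalt.

Her report should specify metal extractable by PPL at pH 2. Acid may redistribute metals or promote chromium(VI) reduction, so claims about native binding would need inorganic spike tests and natural-pH extracts as well.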